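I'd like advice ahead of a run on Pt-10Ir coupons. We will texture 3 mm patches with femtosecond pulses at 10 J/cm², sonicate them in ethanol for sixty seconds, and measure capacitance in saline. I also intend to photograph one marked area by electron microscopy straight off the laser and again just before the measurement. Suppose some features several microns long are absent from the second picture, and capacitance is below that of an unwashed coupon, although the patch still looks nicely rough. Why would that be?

Those features would be missing because sonication breaks them off. At your fluence, sixty seconds in ethanol removes pieces of the texture itself, up to roughly 10 µm long, while leaving a convincingly rough surface.

Sonication also leaves lower capacitance than cleaning with a CO₂-snow jet, but the reason for that is unsettled. Breakage may contribute, yet the penalty also appears near 2 J/cm², where the main texture looks intact. Another idea, so far untested, is that the bath pulls nanoparticles out of valleys that a jet misses. Your paired pictures can reveal breakage, but they cannot choose between these explanations.

Snow clears the visible loose particles and holds the shape about as steady through short-term cycling as sonication does. Expect it to remove some pieces too, up to about 4 µm, and to leave charge storage generally above a sonicated coupon's but below an unwashed one's.

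Keep your marked area and drop the bath. Write each patch in segments, and spray every completed segment with CO₂ snow, with the nozzle about 30° to the stage.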